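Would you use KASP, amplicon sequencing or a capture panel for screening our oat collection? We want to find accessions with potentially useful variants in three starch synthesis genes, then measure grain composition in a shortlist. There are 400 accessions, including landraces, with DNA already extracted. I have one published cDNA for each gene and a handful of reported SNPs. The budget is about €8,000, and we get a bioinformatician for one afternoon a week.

I'd use amplicon sequencing. KASP only scores variants you already know, so it would miss new landrace alleles, and capture for 400 accessions would probably consume your budget.

Assuming these are hexaploid oats, your three genes represent about nine copies. Have your bioinformatician align the cDNAs to the Sang and OT3098 genomes to locate homoeologues and introns. Then design copy-specific amplicons of roughly 3 to 5 kb, checking primer sites against the oat pangenome.

Pilot on 12 to 24 diverse accessions to check specificity and DNA integrity. Then pool each accession's products under one barcode and sequence by PacBio HiFi or Nanopore, aiming for at least 50 reads per amplicon. Provisionally allow €5,000, pending quotes, and keep the rest for validation and grain assays.

If the DNA is fragmented, use tiled Illumina amplicons, although assigning reads to copies is harder. Capture becomes attractive with dozens of genes, and KASP is ideal for tracking your best variants later.

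Shortlist stop codons, frameshifts, splice changes and substitutions at conserved residues. Keep single-copy knockouts even if their grain looks normal, since the other copies can mask them until you combine alleles by crossing. Landraces are often mixed, so confirm variants in individual plants and grow their progeny alongside controls before measuring composition.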